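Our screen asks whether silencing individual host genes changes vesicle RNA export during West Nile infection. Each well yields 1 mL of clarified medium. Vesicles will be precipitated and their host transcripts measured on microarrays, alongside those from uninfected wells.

Put RNase A (1 U/mL) into every sample before heating for one hour at 56°C. The reason is that each array signal sums vesicle cargo and any host RNA in co-precipitated virions, and normalisation cannot separate them. Virions succumb to heat sooner, so their RNA becomes digestible while surviving vesicles stay sealed. Either treatment alone leaves viral RNA. Afterwards, spin for 15 minutes at 3,000 × g and 4°C, then precipitate the supernatant. Validation is limited, so check viral clearance and host RNA retention by RT-qPCR.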